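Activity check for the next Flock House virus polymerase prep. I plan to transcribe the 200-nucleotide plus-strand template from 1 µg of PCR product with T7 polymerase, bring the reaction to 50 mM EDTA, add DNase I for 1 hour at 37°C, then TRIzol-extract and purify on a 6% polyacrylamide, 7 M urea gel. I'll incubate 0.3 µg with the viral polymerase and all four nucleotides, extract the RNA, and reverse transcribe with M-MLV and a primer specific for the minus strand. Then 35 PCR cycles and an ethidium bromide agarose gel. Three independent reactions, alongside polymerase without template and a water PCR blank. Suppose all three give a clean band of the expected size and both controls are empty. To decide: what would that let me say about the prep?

The EDTA goes in before the DNase I. That enzyme needs magnesium and calcium, and 50 mM EDTA exceeds the magnesium in a normal transcription reaction, so the DNA will remain largely intact.

The later steps will not reliably remove it. TRIzol leaves some short DNA in the aqueous phase, and the denatured strands, only about 20 nucleotides longer than the transcript, run close to it on the gel. One microgram is roughly 4 × 10^12 molecules, so even a millionth carried over would amplify easily in 35 cycles. The strand-specific primer gives no protection, because PCR amplifies DNA directly. Both controls lack the template preparation and would be empty regardless.

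The bands would therefore say nothing about activity, since a dead prep could give the same result in triplicate.

Digest with DNase before adding EDTA, then repurify. Include a no-reverse-transcriptase control and template without viral polymerase, which also detects antisense RNA made by T7. Call the prep active only if the band requires both viral polymerase and reverse transcription.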